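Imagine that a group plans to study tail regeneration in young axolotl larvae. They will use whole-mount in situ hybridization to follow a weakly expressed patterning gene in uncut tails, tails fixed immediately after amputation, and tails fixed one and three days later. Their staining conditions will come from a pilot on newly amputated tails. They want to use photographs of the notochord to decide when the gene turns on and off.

Question 1. Why would a dark notochord at amputation and pale ones at other stages fail to show a short burst of expression?

In Xenopus laevis, where the effect is known qualitatively for two scarce transcripts, a protocol that stains freshly cut notochord can leave it faint after healing and blank in intact animals. The likely reason is that cutting admits reagents and wound epithelium then shuts them out. The axolotl series has the same mixture of open and closed tails, so the group should check detection before interpreting any pale notochord.

Question 2. How should they set up that check?

They should fix a batch of one-day tails with closed wounds, and afterward cut the healed tip off half. Cutting after fixation matters most, because it opens the tissue without giving the gene a chance to respond. Both halves go through the ordinary protocol, each with antisense and sense probes. Tails fixed just after amputation go alongside to confirm that the run worked. Some intact tails should also be cut after fixation, since conditions adequate for healed tails might fail in them.

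Question 3. What should they do with the result?

They should look at the sense controls first and treat any matching signal as background. If healed and recut notochords both stain specifically, they can keep their protocol. If both are faint, they should try longer development first, while allowing that expression may be low or really falling.

If only recut notochords stain specifically, access is limiting, and they should open the samples after fixation or permeabilize them more. A combination that works for the two frog transcripts, though its essential steps are unknown, is 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and 24 hours in BM Purple with levamisole. They can begin with the conventional 10 µg/mL of enzyme at room temperature. They should set the times on healed axolotl tails, give sense controls the same treatment, and then restain the full series under those conditions.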